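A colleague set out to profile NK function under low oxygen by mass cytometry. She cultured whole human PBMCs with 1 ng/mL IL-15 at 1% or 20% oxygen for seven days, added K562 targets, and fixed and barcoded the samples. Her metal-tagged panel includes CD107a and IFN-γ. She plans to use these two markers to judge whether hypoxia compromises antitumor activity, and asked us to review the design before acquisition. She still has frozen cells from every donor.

A week of culture is the usual way to give hypoxia time to act, but it also gives the control time to change. Normoxic NK cells proliferate and make less cytokine with successive divisions, whereas hypoxic cells barely divide. Her samples may therefore show equal degranulation and more IFN-γ in hypoxia, even though killing is impaired. Division is a plausible explanation for the IFN-γ reversal and a weaker one for CD107a. Switching from fluorescence to metal tags changes none of this biology.

We recommended the following repeat.

1. Make day 3 the main harvest, because that is when both markers should show suppression. Keep whole PBMCs and uncoated K562 targets. Enriched NK cells show little difference with these targets, and antibody-coated targets give a day 3 degranulation deficit without a clear IFN-γ deficit.
2. Pilot days 3 and 7 in a few donors first. Label the cells with a division dye before seeding, and read an aliquot on a fluorescence cytometer with the same functional markers.
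3. Run the five-hour challenge at each culture's assigned oxygen level, alongside unstimulated wells.
4. Using percentages of positive NK cells, calculate each donor's ratio as (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%). Plot both arms, since a falling control raises the ratio without any hypoxic recovery.
5. Wherever IFN-γ is higher in hypoxia, compare cells with equal division counts. A shrinking gap implicates proliferation.
6. Measure target death directly before saying anything about antitumor activity. Day 7 suits this assay. Adding granzyme B to the panel provides supporting evidence, as it falls alongside killing.

The evidence supports directions rather than exact ratios, and day 3 is not a proven optimum. Chamber pressure can also increase degranulation, so her pilot should use the same equipment as the main run.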